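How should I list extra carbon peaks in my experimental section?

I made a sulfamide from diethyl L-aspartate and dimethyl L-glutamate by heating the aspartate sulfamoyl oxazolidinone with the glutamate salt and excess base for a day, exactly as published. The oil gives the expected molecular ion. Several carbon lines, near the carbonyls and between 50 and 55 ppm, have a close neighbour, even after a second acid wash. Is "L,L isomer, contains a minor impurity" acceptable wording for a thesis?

Don't call it minor until you have measured it. Closely paired α, β and carbonyl signals are what a second diastereomer looks like, and that is an outcome to expect as a real possibility after a day in hot base, however faithfully you followed the paper. Some lines stay single because they coincide.

The likely cause is reversible loss of the α-protons. With independent inversion fractions p and q, the wrong diastereomer amounts to p(1−q) + q(1−p). Just 10% at each centre makes 18%, and complete scrambling makes about half. No number of acid washes will extract it.

Integrate resolved methoxy or NH peaks, or use HPLC, including any crude you saved. Prepare a reference from D-glutamate by the route below and spike it in to establish separation. Use LC-MS to exclude the symmetrical sulfamides, whose masses differ from yours. If it is an epimer, report a mixture with its ratio, and remake the compound so that base is never heated:

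1. Make the aspartate hydrochloride about 2 M in acetonitrile and add 3.3 equivalents of sulfuryl chloride, with no base. Keep it between 60 °C and reflux for 24 hours, vented through an acid trap.
2. Remove the volatiles, stir the residue in ether for one hour, filter and evaporate. Carry this sulfamoyl chloride straight on.
3. Put it in dichloromethane at about 0.14 M with 1.1 equivalents of the glutamate hydrochloride. Once it is ice-cold, add 1.3 equivalents of triethylamine. The acid can consume about 2.1, so a stalled reaction needs more, again added cold.
4. Leave it for 30 minutes at room temperature, wash with 1 M HCl and brine, and purify by column.

Evidence for the scrambling is narrow and its cause unproven, so measure the new batch both crude and purified. Any claim of enantiopurity also needs chiral HPLC.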